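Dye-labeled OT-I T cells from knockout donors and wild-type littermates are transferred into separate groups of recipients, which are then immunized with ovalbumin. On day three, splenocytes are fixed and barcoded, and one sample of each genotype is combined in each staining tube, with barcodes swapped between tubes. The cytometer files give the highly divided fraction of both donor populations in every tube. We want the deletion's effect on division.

Write the knockout reading as b + d + e and the wild-type reading as b + n + e. Here b is normal division, d the deletion's effect, e the shared tube effect, and n any change knockouts impose on wild-type cells. Subtraction gives d − n.

The term n matters when both populations compete in one host while dividing. These cells divided in separate animals and met only after fixation, so n is zero. Average the within-tube differences to estimate d, and calculate the usual confidence interval, counting each pair of mice once.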